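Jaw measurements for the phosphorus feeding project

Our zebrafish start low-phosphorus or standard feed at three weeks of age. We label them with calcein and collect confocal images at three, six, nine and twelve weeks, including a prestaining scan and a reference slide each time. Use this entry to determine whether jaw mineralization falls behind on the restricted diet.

The usual first move is to flatten the stack and outline the jaw. From about four weeks, however, that also captures breeding tubercles, whose dead keratinized caps take up calcein. Their arrival can resemble bone growth.

1. Chart the tubercles in reflected light at every visit. Fluorescence alone misses some, because shedding erases their staining within a day and recovery takes 7–14 days.
2. Find the boundary between skin and bone in each stack's cross sections. Tubercles appear as shallow hollow cones, and varying skin thickness rules out a fixed depth.
3. Remove the epidermis before flattening. This matters most, since projection discards the depth information that separates the tissues.
4. Select the same stretch of dentary, clear of cones, because they may shade it.
5. Subtract mean background from mean bone intensity and divide by the reference mean to allow for instrument drift. Deduct the corresponding prestaining value to discount older label.
6. Section some jaws at twelve weeks to verify that you measured bone, because this masking approach still needs validation.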